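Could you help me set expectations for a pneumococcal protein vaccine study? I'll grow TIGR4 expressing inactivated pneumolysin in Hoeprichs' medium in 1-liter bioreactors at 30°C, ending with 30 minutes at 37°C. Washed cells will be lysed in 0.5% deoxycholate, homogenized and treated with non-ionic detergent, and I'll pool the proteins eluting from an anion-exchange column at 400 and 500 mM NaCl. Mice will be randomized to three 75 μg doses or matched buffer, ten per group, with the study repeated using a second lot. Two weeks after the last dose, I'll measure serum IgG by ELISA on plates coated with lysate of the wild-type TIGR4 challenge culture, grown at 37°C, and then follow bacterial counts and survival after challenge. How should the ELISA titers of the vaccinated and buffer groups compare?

Let's imagine the ELISA misled us despite clean buffer controls and two agreeing lots, and work backwards. Both lots share the 30°C growth step, so neither would reveal a mismatch with bacteria grown at 37°C. Temperature does alter protein expression, and 30 minutes of warming won't reset everything. But to erase the titer difference, nearly all the immunogenic proteins in our fractions would have to be missing from the coating lysate. These are essentially the same strain, sharing abundant enzymes, chaperones and many surface proteins. We might shift individual specificities, but the overlap should remain large.

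Could processing have spoiled the antigens? Detergents may disturb some epitopes, and the salt cuts discard some proteins. Still, deoxycholate and non-ionic detergent are fairly mild, and a lysate plate displays both folded and partly unfolded material. Three 75 μg doses of a foreign bacterial protein mixture should be immunogenic even without added adjuvant.

Could we instead get a convincing titer against the wrong thing? Medium components carried into both vaccine and coating could do that, and buffer-treated mice wouldn't expose it. However, washing and chromatography should leave them a tiny share relative to bacterial protein, so they are unlikely to drive the signal. Wells coated with uninoculated medium would be an easy check.

So we should expect vaccinated mice to have much higher IgG titers than buffer mice with both lots, as a rough estimate by a hundredfold or more. Buffer sera should sit near the assay floor, perhaps with slight background from cross-reactive antibodies. The growth temperature should not change that ranking. Because lysate exposes many internal proteins that antibody cannot reach on an encapsulated cell, the titers will establish immunogenicity, while the bacterial counts and survival will tell us whether the response protects.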